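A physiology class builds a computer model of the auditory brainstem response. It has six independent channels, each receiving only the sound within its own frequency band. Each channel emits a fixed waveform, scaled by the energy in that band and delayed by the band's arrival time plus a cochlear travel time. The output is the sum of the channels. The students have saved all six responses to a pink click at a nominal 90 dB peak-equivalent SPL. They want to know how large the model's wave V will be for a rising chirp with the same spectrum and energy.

Shift each saved waveform by the time at which the chirp presents its band, and add the six together. For the standard chirp, a band at f kHz is presented 4.54 × f^(−0.436) ms before a common reference time. Measure wave V identically in the shifted and unshifted sums, and report 100 × (chirp − click)/click.

In a real ear at this level, that calculation would overstate the benefit. Intense low frequencies also excite the cochlear base. A click delivers this drive together with the base's own frequencies, whereas a chirp staggers them, which is probably why basal responses shrink. Pink spectra enlarge the loss, so with listeners one must record both stimuli in highpass noise and compare them band by band.

Here, however, each channel receives only its own band and emits a fixed waveform. There is no off-frequency drive to stagger, whatever the nominal level, and matched energy leaves each channel's amplitude unchanged. The chirp alters timing alone, so shifting and summing gives the right answer for this model.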